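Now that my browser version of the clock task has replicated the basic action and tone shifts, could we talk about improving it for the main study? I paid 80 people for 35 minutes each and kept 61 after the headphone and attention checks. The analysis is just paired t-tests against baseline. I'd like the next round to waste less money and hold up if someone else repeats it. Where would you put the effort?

I'd put most of the effort into screening earlier, since your 19 exclusions cost about 11 paid hours. Run a separately paid screener of about five minutes, with the headphone test, a frame rate check and a few clock trials, and invite those who pass straight on. See which check lost you most people. If it was attention, shorten the session and add breaks too.

Next, use your pilot to balance trials against participants. Subsample half and three quarters of the trials, and if the group standard errors barely grow, cut the session accordingly. Power for the smallest effect you care about, remembering that the action shift is usually the weaker one. For 90% power, a paired test needs about 68 usable people at a standardised effect of 0.4, or 120 at 0.3.

Paired t-tests are fine, reported with shifts in milliseconds and confidence intervals, but occasionally reporting the wrong event also pulls both means inward. Before calling the shifts perceptual, fit each person's untrimmed trials with a wrong-event mixture and compare it with no-binding and causal-inference (perceptual binding) models. Check by simulation that you're keeping enough trials to distinguish them, and plan to report results with and without people best fitted by the mixture. If you add conditions, test the difference between shifts directly. A mixed model mainly earns its place if you have trial-level predictors.

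For repeatability, preregister the exclusions and primary contrast, and share a frozen version of the task, instructions and analysis script. Require wired headphones, because Bluetooth can add 100 ms or more, and measure the real press-to-tone delay on a few browsers and computers. Then run ten people through the whole pipeline before releasing the remaining places.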